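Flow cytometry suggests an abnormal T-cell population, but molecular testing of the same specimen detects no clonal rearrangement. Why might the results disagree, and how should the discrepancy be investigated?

The two leading explanations are that the population is unusual but polyclonal, or that it is a true clone below the PCR detection limit. Its size is the quickest discriminator. Conventional PCR needs a clone to make up roughly 5 to 10% of the T cells, so a negative result means little for a population at 1% but needs explaining at 40%.

Start by reviewing the flow data. Reactive cells can lose CD7 or dim CD5, and normal gamma delta cells often lack CD4, CD8 and sometimes CD5. Exclude dead cells, doublets and compensation errors, then gate the suspect population on other markers and assess its TRBC1, provided it is surface CD3-positive and alpha beta. More than 85% or less than 15% positivity supports clonality, while a mixed pattern favours a reactive process. A dim subset is a common artefact of staining TRBC1 alone, even in benign samples, so treat it as indeterminate and restain with TRBC1 and TRBC2 together. If the population is small and restricted, sort it and repeat the PCR.

For a large, convincing population, suspect a molecular false negative. Check that control fragments amplify to at least 300 bases, run two DNA dilutions to reveal inhibition, and re-extract if necessary. Inspect the duplicate traces for reproducible peaks, including any just outside the expected size range, and confirm specimen identity. Primers miss some rearrangements, so add TRB if only TRG was tested, and TRD for gamma delta populations.

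Less often, there is no rearrangement to find. NK cells express CD2 and CD7 and can stain for cytoplasmic CD3, but their receptor genes are germline, as they may be in early T-precursor leukaemia. Surface CD3, TCR, CD16, CD56 and CD94 help identify the former, and CD34, CD117, TdT and CD1a the latter.

If the discrepancy persists, use sequencing-based clonality testing or a mutation panel, alongside morphology and biopsy of any suspicious tissue. Report both findings with their limitations, since negative PCR does not exclude neoplasia. In a well patient with normal counts, repeating flow in three to six months is reasonable, as reactive expansions often subside.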